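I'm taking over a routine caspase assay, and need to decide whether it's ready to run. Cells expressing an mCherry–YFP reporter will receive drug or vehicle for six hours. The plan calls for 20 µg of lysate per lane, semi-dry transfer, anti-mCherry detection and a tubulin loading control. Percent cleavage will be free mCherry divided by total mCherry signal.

The last line uses one species as the yardstick for another. That only works if the method is equally sensitive to both, and a loading control can't reveal a difference within a lane. My numerator, free mCherry, can be disproportionately faint, perhaps from poor transfer. I could end up calling a strong drug response marginal.

It isn't ready, then. Though the evidence is sparse, anti-mCherry can give a cleavage figure several times smaller than the YFP side does. I'll add an anti-GFP blot of the same lysates and work out the two fractions separately. Similar-sized fragments could both be lost, so I'll also measure FRET loss against uncleaved and fully cleaved controls. Meanwhile the spreadsheet column will read "share of signal; actual cleavage may be much higher".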